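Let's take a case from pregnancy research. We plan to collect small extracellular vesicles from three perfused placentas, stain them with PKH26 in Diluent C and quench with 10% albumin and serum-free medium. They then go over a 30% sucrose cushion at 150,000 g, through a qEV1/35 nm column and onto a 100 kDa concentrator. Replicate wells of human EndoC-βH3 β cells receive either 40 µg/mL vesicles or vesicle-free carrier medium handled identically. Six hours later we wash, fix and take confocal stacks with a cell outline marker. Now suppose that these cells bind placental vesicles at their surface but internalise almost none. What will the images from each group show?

I start with where the dye would be if it stayed on the vesicles. Bound vesicles would sit on the plasma membrane, so I would see red spots following the cell outline. Those on top of a cell would look internal in a flattened projection, so I need individual slices and orthogonal views.

My main worry is that PKH26 forms vesicle-sized aggregates, which the cells might take up even while leaving real vesicles outside. The column and concentrator would not reliably remove these. However, albumin scavenges free dye, and dye-protein complexes largely stay above the cushion or elute late from the column, while buoyant aggregates should cross 30% sucrose poorly. To reverse the picture, the survivors would have to rival the signal from 40 µg/mL of labelled vesicles. That seems unlikely, and carrier medium taken through the same staining would reveal substantial carryover, although it is not a perfect quantitative match. Labelling could also enlarge the vesicles, but that would mostly make the surface spots coarser without moving them inside.

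I also wonder whether dye could pass from bound vesicles into the plasma membrane and then enter through normal membrane turnover. Over six hours a little might, but PKH26's long lipid tails make exchange slow, so I would expect a faint internal signal compared with the vesicles themselves.

So I expect the vesicle-treated cells from all three placentas to show red puncta or patches on their exposed surfaces, forming a broken rim at or just outside the outline marker. The cytoplasm should be largely empty, with only occasional dim spots and no substantial perinuclear accumulation. Carrier-treated cells should show the outline marker with essentially no red signal beyond autofluorescence and perhaps a rare speck. Total cell-associated fluorescence will therefore be clearly higher with vesicles, but the stacks will place it at the surface.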